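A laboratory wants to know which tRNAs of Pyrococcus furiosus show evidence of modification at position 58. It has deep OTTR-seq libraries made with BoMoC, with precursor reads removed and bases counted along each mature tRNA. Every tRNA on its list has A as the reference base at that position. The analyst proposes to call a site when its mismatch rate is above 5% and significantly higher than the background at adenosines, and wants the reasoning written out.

Mismatches in reverse-transcribed RNA come from two sources: modifications that disturb copying, and background errors whose frequency depends on the template base. At an unmodified site with error probability b, the mismatch count k among n reads gives a rate k/n that approaches b as coverage grows. A useful cutoff must therefore lie above most values of b among the sites being judged.

For G and C in these libraries, b often exceeds 5%, and it varies enough for unmodified sites to reach significance. A survey including those bases needs a 10% cutoff for them. Here every candidate is an A, whose background generally lies below 5%, so the proposed single cutoff is appropriate.

Take t as the 75th percentile of rates across all mature A positions. Compute p = BetaCDF(t; k + 1, n − k + 1), adjust by Benjamini–Hochberg, and call each A58 with adjusted p < 0.05 and k/n above 5%. Such calls are consistent with m¹A58, although rates alone do not prove the chemistry.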